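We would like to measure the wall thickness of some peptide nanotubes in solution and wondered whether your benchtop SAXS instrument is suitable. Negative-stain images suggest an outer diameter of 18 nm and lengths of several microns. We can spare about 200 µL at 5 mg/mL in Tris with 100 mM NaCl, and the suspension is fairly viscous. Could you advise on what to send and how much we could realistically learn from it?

Benchtop SAXS is worth trying. It should give the mean diameter, but wall thickness depends on seeing several scattering oscillations, which may be weak at 5 mg/mL. Expect a model-dependent estimate, especially below about 2 nm, and no length information.

Please send:

1. The 200 µL, undiluted and unfiltered. Viscosity is usually manageable if it pipettes without bubbles, though loading can align the tubes.
2. At least 2 mL of the identical buffer batch for background subtraction.
3. Your micrographs, Tris concentration, pH and storage conditions.

I'd start with one to two hours each on sample and buffer in the same capillary, fit a hollow cylinder, and check a twofold dilution for interactions. If the signal is too weak, use a synchrotron. If diameters vary widely, cryo-TEM is better.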